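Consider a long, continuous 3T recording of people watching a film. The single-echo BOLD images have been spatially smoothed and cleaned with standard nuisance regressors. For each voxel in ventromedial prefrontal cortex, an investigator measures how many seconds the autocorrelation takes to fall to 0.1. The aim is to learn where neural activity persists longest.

These voxels lie just above the sinuses, where steep field gradients can turn breathing, movement and drift into slow signal changes.

Model a voxel as independent neural, slow artifactual and thermal components, with variances N, S and W. At nonzero lags, white thermal noise contributes no covariance, so

A(t) = [N·ρN(t) + S·ρS(t)]/(N + S + W),

where each ρ is that component's autocorrelation. Temporal signal-to-noise ratio is

tSNR = μ/√(N + S + W),

with μ the mean before denoising.

Increasing W lowers both quantities, which suggests that poor signal shortens timescales. Smoothing, however, shrinks W. Increasing S still lowers tSNR, but pulls A(t) toward the artifact's slow curve. The worst voxels can therefore look the most persistent.

Accordingly, fit decay = α + β·tSNR across voxels and keep the residuals. Repeat separately in an independent acquisition, preferably from another scanner, and correlate the residual maps. Agreement shows structure beyond tSNR without proving it neural, since anatomy repeats too.

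This mechanism is untested and reports are mixed, so plot decay against tSNR yourself under several smoothing and filtering settings.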